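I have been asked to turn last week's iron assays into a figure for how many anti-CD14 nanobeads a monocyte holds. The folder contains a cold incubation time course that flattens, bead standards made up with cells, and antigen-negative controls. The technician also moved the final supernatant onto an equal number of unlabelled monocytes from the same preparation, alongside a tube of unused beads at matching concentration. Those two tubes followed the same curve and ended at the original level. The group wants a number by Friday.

My first thought is to fit the time course and take its asymptote. Is there any reason to distrust that here?

There would be if binding had stopped because the suspension was spent. Antibody-coated beads may differ in how well they attach, and the good ones could run out with plenty of iron still in the liquid. I would then need successive incubations with fresh beads to find the real maximum.

But the transferred supernatant settles this. It loaded new monocytes as quickly and as heavily as unused beads did, so usable beads were still plentiful when the first cells stopped taking them. The limit lay with the cells, and I have no reason to request more rounds.

I will convert iron to beads per cell using the standards, subtract the antigen-negative background at each time, and fit b(t) = A(1 − exp(−kt)). After checking the residuals, I will send the group A and its confidence interval as the capacity, stating the bead lot, dose and temperature.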